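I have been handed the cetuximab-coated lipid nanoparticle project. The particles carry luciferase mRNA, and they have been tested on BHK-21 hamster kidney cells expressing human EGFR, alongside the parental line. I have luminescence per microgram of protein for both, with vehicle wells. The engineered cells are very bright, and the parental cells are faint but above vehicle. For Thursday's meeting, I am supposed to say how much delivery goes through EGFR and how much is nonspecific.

My first thought is to label the parental signal nonspecific, but that assumes cetuximab has nothing to bind on those cells. I know it misses mouse EGFR. That tells me little about hamster EGFR, which these cells may express. I need a background measured by blocking the receptor within each line.

1. I will give both lines vehicle, particles, or particles plus excess free cetuximab. The blocked parental wells matter most, since they test the signal I was about to call nonspecific.
2. I will add the blocker an hour early and keep it present throughout, starting near 80 µg/mL and titrating until inhibition plateaus.
3. I will normalize to protein and subtract each line's vehicle blank, giving U for unblocked wells and B for blocked wells.
4. Within each line, receptor-dependent delivery is U − B, and the dependent fraction is (U − B)/U. The engineered line's background is its own B.
5. If parental U − B is reproducibly positive, I will suspect delivery through hamster EGFR.

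How much could this matter? A hamster contribution on the order of 1% of the engineered signal would barely move my corrected value. Yet it could be most of the parental signal, making my nonspecific estimate many times too high. I will stay with luminescence, because counting positive cells could hide something so faint.

For controls, an isotype antibody should not inhibit, and B should approach the signal from particles bearing an irrelevant antibody. I will also stain the parental cells with cetuximab.

The evidence for the hamster route is thin, and lipid particles may have substantial nonspecific uptake, so I must measure the blockable share myself. Confirmation would take a knockdown or knockout. If the new plates are not ready by Thursday, my slide will say, "The parental signal is independent of human EGFR and may reflect hamster EGFR, nonspecific uptake, or both."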